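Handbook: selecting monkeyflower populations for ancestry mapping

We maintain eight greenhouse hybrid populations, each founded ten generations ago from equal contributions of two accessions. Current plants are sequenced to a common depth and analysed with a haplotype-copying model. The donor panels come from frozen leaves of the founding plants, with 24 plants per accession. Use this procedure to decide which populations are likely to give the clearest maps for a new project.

Most people would begin by ranking the populations on Fst between their parental accessions, and that is the right approach here. It becomes unreliable when unsampled sources are inferred through donors that may be equally related to both, in which case the panel contrast Rst is a better diagnostic. Our panels come from the actual founding plants, so parental differences are directly visible to the model. With age, proportions and panel size also matched, greater divergence should give clearer maps.

1. Apply the same genotype and missingness filters to every population, and confirm sample identities. Uneven data quality could otherwise look like a biological difference.

2. Calculate Weir–Cockerham Fst between each pair of founder panels, using the number of plants successfully genotyped at each site. Add the numerators across sites and divide by the total of the denominators, because individual site ratios are noisy.

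3. Order the populations from highest to lowest Fst. More divergent parents generally provide more informative markers within a tract of a given length. Treat nearly equal values as ties.

4. Fit every population with the same settings and retain the probabilities. Hard calls discard the uncertainty needed in the next step.

5. Compute expected accuracy as [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], where X is the haploid ancestry probability and G is the number of positions. This summarises how decisively ancestry is assigned. Label it as expected, since it assumes that the model is correct.

6. Inspect the tracks across any regions important to the project. Accessions that differ greatly overall can still share a stretch of chromosome, leaving ancestry uncertain there.

7. Choose the highest-ranked populations that pass these routine checks and segregate for the trait of interest. Record their Fst, expected accuracy and filter settings so that the next user can reproduce the choice.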